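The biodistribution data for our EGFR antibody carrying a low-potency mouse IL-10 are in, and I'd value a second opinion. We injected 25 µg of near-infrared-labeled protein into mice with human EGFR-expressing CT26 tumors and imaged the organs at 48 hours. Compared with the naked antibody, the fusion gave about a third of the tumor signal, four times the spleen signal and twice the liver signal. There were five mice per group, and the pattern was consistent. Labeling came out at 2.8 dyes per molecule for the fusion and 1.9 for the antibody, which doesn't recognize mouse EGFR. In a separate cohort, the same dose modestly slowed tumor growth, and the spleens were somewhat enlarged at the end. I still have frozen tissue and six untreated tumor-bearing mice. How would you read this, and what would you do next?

My best bet is that the IL-10 arm is diverting the fusion to IL-10 receptor-bearing cells in the spleen and liver, leaving less for the tumor. Low potency doesn't necessarily mean weak binding, especially if the attenuation spares IL-10R1 or the format allows avidity. The enlarged spleens fit systemic IL-10 activity, although CT26 itself causes splenomegaly, so compare against controls with similar tumor burdens.

The next candidate is the labeling, since 2.8 dyes can speed liver clearance compared with 1.9, though that explains the spleen less well. Aggregation is third and could raise uptake in both organs.

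I'd work in this order:

1. Run SEC on labeled and unlabeled fusion, and check EGFR binding. Remove any aggregate and relabel both proteins at about one dye per molecule. Correct the existing signals for each conjugate's brightness and organ weight.
2. Section the frozen spleen and liver, and look at the dye alongside F4/80 and, if preservation allows, pSTAT3. Increased pSTAT3 would support local activity, but its absence at 48 hours says little. Macrophage uptake alone fits any of these causes.
3. Use the six mice for a competition experiment. Give all of them 25 µg of relabeled fusion, with three receiving blocking anti-IL-10R (1B1.3A, about 250 to 500 µg IP) and three receiving isotype a few hours beforehand. Balance tumor sizes, bleed at about 1, 6, 24 and 48 hours, then weigh and image the organs. Three per group should reveal an effect as large as your spleen difference.

If blockade lowers spleen uptake and restores blood and tumor levels, reduce IL-10R1 affinity or cytokine valency. If both groups now resemble the naked antibody, the original preparation was responsible. If both remain abnormal, investigate nonspecific clearance through charge, glycosylation or impaired FcRn binding, using unlabeled protein and a receptor-dead fusion.

I wouldn't raise the dose yet, since that could increase systemic activity. Include a nontargeted IL-10 fusion in the next efficacy study, because the modest benefit may not depend on EGFR.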